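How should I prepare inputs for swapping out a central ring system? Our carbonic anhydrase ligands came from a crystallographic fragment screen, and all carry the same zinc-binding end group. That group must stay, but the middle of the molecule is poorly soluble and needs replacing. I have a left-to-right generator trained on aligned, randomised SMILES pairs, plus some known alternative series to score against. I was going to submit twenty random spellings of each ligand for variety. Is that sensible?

Spend that budget on a spelling that leads with the zinc-binding group. Such generators appear to carry over the start of a string and make their changes further along, because their training pairs often begin identically. Random spellings scatter that protection over the molecule, including the middle you want gone. Whichever fragment should survive belongs at the front.

Write a substructure query for the group. In RDKit, permute the atoms with RenumberAtoms and export with canonical=False until _smilesAtomOutputOrder shows the matched atoms coming first. If branches always intrude, take the version that finishes the group soonest. Keep one per ligand, then sample thousands of outputs at temperature 1.2.

You can also preload the decoder with the group's tokens, stopping before any atom you want replaced and leaving its attachment point open.

This advice rests on little evidence. Try a few ligands with canonical, random and group-first strings at equal budgets, counting group retention and known scaffolds recovered. Don't transfer it to a model trained only on canonical SMILES, where reordering can hurt.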